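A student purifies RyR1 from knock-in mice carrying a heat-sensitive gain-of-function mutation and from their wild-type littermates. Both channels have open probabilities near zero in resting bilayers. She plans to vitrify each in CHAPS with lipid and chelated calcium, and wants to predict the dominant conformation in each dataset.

Question 1. Do her recordings justify predicting two closed structures?

They do not. The detergent preparation can act as an activator. Wild type will probably stay closed, but a mutant with weakened closed-state contacts may become mostly open without any agonist. Detergent is the likely cause rather than a proven one, and some mutants stay closed, so she should check with a pilot dataset.

Question 2. Which measurement would give a better forecast?

She should compare the channels in bilayers under mild stimulation, such as 2 mM ATP at 40 nM free calcium. At rest, both open too rarely to distinguish. If a small push opens the mutant far more than wild type, she should prepare for an open majority on its grids.

Question 3. Suppose most mutant particles have a wide gate. What may she conclude?

If wild type remains closed with identical detergent, buffer, support and processing, the mutation makes opening easier under those conditions. The ranking should agree with stimulated bilayer activity, although the values need not match. She cannot conclude that the channel is mostly open in resting muscle.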